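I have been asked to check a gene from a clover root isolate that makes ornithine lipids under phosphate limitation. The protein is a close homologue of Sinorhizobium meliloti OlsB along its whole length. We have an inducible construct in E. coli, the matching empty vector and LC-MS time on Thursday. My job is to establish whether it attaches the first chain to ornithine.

Could living cells hide the activity? That can happen with GH3-like adenylating enzymes, perhaps because they need free fatty acid and E. coli has little. For those I would begin in lysate with ATP, magnesium, ornithine and dispersed fatty acids, both plain and hydroxylated. But this is an OlsB, which takes its chain from acyl-ACP, and growing cells supply that continuously. I will induce both strains, extract their lipids by Bligh–Dyer and look for N-(3-hydroxyacyl) ornithines and diacylated products that are absent from the empty-vector sample.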